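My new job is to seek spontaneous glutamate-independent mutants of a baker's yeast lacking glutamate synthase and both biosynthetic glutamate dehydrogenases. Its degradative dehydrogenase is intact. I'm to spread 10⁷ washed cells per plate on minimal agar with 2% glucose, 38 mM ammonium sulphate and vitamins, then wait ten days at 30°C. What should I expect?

This recipe suits machinery that the strain no longer has. An input ample for a proficient system can leave a clumsy one below detection. I remember that a biotin pulse sufficient for enzymatic protein tagging in cell lines can show nothing in primary T cells, which label given more biotin and time.

My clumsy system would be a degradative enzyme working in reverse. I might get few colonies or none, and wrongly blame rare mutations. That's only a suspicion in yeast, so I need a comparison.

Finding a bypass can take far more substrate than normal growth does. I'll pour 38, 75, 134 and 190 mM ammonium sulphate, dropping any level that the wild type can't tolerate. If supply is limiting, counts should climb with concentration. I'll run that series before plating more cells.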